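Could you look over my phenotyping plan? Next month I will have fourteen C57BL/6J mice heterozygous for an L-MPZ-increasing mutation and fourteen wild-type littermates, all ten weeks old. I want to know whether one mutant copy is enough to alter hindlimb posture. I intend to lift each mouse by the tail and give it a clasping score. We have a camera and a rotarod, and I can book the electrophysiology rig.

The standard clasping test lasts about 30 seconds, and it would probably end before your mutants look abnormal. Heterozygotes of this age and background tend to remain spread at 1–2 minutes and then gradually bring their legs together. At 4–5 minutes their angles are narrower than those of wild types, which mostly stay spread for six minutes.

The essential change is to **record six uninterrupted minutes per mouse and measure the hindlimb angle**.

Before testing, get that duration ethically approved. Write down your landmarks and frame rule, for example the angle from the tail base to each heel, sampled at fixed intervals. Declare the 4–5 minute angle your primary outcome.

On the day, film mutants and littermates with the same setup, and take down any mouse that shows distress. Have a colleague who does not know the genotypes obtain one average angle per mouse for 1–2 minutes and another for 4–5 minutes. Compare the genotypes as groups in each window. Avoid labelling single mice as affected, because no individual threshold is established.

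Ask the scorer to record both clasping and angle for the opening 30 seconds as well. The longer test is workable, but its superiority has not been established head to head, and your own footage can show whether brief scoring misses a difference.

Follow up a late difference with motor nerve conduction and three five-minute rotarod trials at 20 rpm. Mild motor impairment probably explains the closure, and deficits on these tests would strengthen that reading. They would still leave room for more passive hanging, as mice grow immobile when suspended for long.

Should no window separate the genotypes, report the test as negative without ruling out neuropathy. Should an early measure separate them clearly, use it in a brief test next time. If only the later footage does, make six minutes your standard.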